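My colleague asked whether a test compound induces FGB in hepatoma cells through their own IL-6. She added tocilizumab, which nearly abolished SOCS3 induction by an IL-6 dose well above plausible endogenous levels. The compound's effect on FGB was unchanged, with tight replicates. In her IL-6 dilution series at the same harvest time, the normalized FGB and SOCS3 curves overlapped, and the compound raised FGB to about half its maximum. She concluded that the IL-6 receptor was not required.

Accept her conclusion for these cells and this time point. A control transcript overstates blockade when the gene of interest saturates at much lower ligand doses and stays induced on whatever signal remains. Her dilution series shows that FGB and SOCS3 are equally sensitive, so nearly eliminating the SOCS3 response is good evidence of sufficient blockade for FGB. The compound also leaves FGB on the rising part of its curve, where losing IL-6 activity would lower expression. She can report the comparison as it stands, with no higher tocilizumab dose.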